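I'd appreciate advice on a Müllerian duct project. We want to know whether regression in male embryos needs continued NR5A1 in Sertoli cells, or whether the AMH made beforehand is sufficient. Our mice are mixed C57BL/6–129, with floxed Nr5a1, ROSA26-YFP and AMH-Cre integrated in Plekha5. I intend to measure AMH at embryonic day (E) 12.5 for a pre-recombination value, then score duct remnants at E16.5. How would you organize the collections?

Most people would stain for NR5A1 at E12.5, see it, and accept the baseline. That misses Cre activity. In mice like yours, YFP labels nearly every Sertoli cell by E12.5, earlier than anticipated, whereas NR5A1 is present then and lost by E13.5.

Not all labs see the same timing, so begin with your own Cre-positive reporter embryos carrying wild-type Nr5a1. Immunostain testes for YFP at E12.5 and E14.5 and compare the labeled share of Sertoli cells. Even a partly labeled E12.5 testis has experienced Cre. Next, co-stain mutants and Cre-positive wild-type controls for NR5A1 and YFP at E12.5 and E13.5. If E12.5 is labeled and you want the onset, try E11.5.

Is this sure to work? You can rely on the reporter to reveal that Cre has acted, and on the co-stain to time NR5A1 loss. E11.5 is only worth a try: it isn't a known negative, and Sertoli cells are just emerging, without cords to guide you. Your question concerns when the protein goes, so interpret the AMH values and ducts against that date.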